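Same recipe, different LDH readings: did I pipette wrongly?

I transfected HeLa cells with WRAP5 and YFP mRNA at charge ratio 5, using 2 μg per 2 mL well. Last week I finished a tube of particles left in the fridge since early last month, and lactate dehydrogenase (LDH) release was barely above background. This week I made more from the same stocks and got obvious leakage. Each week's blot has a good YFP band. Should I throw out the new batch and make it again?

Keep it. Remaking it assumes that identical recipes must be equally toxic, but these batches also differ in age. Fresh WRAP5 particles can damage membranes at your dose, while a month or more at 4 °C, already mixed, can make them much gentler with good expression remaining. Another fresh batch would probably cause leakage too. Free peptide may decline during storage, though that is untested.

Leave the new batch refrigerated until it is about 30 days old, and reserve unmixed peptide and frozen mRNA. Then prepare a fresh control at 3 nmol of WRAP5 per microgram. Apply both on one plate for four hours without serum, add serum to 10% and assay at 24 hours. Express toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated). Run the lysates on one blot, since your separate blots cannot show equal potency.

Evidence for the effect is slim, so rely on this check. If the older particles cause less leakage and give enough YFP, write their storage time into your protocol. If both signals disappear, suspect lost material.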